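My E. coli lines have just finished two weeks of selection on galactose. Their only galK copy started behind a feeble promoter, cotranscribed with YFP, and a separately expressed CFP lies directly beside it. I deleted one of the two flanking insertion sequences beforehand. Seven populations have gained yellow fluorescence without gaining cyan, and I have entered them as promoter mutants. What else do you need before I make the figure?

I need galK copy numbers, because all seven could be amplifications. Your deletion closed only the commonest route. Repeat-independent duplications can end between galK and CFP, however small the gap, and then expand rapidly.

Pick bright and ancestral-looking colonies from each population, minimizing unselected growth so arrays do not collapse. Run qPCR with nearly 100% efficient primers for galK and a distant single-copy reference. Copies equal 2^(−ΔΔCt), where ΔΔCt is the clone's galK-minus-reference Ct difference less the ancestor's. Score values above the range of ancestral replicates as amplified, and sequence those same colonies' promoters before labeling any a promoter mutant.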